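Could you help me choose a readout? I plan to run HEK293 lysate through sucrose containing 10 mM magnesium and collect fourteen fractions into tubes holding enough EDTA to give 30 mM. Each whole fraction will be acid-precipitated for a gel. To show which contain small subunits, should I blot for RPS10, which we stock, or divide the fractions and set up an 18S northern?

Use the blot, for the following reason. Your marker meets a reagent that takes complexes apart, and such reagents often remove more than intended, leaving a false absence once the pieces are separated. In serum-free heart explant cultures, the harvesting enzyme probably strips the dish's coating too, making productive tissue look spent.

When 30 mM EDTA goes into lysate before centrifugation, RPS10 comes off and stays near the top while 18S rRNA sediments without it. Only the RNA then locates the subunit.

For that to mislead, a separation has to follow the release. Your subunits travel in magnesium and meet EDTA only in the collection tubes, where detached RPS10 cannot change fractions. Precipitate each tube's contents as planned, load equal proportions, and read RPS10 as the position of the small subunits. You don't need the northern.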